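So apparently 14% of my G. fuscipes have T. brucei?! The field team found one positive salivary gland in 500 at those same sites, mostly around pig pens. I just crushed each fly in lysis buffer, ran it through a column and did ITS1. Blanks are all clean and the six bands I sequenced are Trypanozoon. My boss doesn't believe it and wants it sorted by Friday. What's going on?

Both results are probably right, because they measure different things. Dissection finds mature salivary gland infections, for which 1 in 500 is typical. Crushing the whole fly detects Trypanozoon DNA anywhere, including the gut, so 14% positive doesn't mean 14% infective.

There are three likely contributors:

1. The flies have fed on infected pigs. This is my best bet around pens, since pigs commonly carry T. brucei and its DNA can remain in the abdomen for about a week, even when no infection establishes and the fly looks hungry again.
2. Some have midgut infections. These are real, but most never reach the glands.
3. Material has carried over between flies. Clean blanks make this less likely, but only test it if they went through the same crushing tools.

Here is what I'd do by Friday:

1. If you have uncrushed flies, remove each head with its proboscis using a fresh blade, and run ITS1 on heads and abdomens separately. Swallowed DNA probably clears from heads in about a day, so abdomen-only positives suggest blood meals or immature infections. Several percent of heads may still be positive, which doesn't prove gland infection.
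2. Check whether positives cluster by extraction order, and process a few blanks with your usual pestles. If either suggests carryover, switch to disposable or bleached pestles.
3. Run a pig-specific or vertebrate cytochrome b PCR on about 30 positive and 30 negative extracts from the same traps. More host DNA among positives supports blood meals, although similar rates wouldn't exclude them if most flies had fed.
4. Retest those extracts with TBR primers to confirm Trypanozoon independently. Expect a few extra positives, because TBR is more sensitive.
5. Ask the field team for midgut results and feeding status. Teneral flies have never fed, so they should be negative.

The crushed flies can't tell you where the parasites were. Next time, screen the head plus proboscis and store the body. If you need infection stage, extract glands and midguts separately, cleaning the tools between them. Test some pig blood too. ITS1 also can't distinguish the human-infective subspecies, so add SRA PCR if you're in a rhodesiense area.

You can tell your boss: "We detected Trypanozoon DNA in 14% of whole flies, while 0.2% had visible gland infections. The gap most likely reflects infected blood meals and immature gut infections."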